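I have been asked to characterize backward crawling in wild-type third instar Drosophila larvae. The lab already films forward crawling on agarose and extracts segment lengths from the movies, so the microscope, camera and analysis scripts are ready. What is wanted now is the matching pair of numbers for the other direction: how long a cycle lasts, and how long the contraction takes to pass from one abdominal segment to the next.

My first thought is to film for longer, but phase analysis needs consecutive cycles. Larvae spend less than 1% of their time reversing, usually for just one or two waves, so I would mostly collect fragments. A poke wears off quickly, and glue may not stick to wet cuticle. I need a stimulus that stays with the animal. A floss filament tied around the thorax does that, giving bouts of 3–10 backward waves.

I will tease one filament out of multistrand dental floss and make a loose overhand loop. Under the dissecting microscope, I will pass it over the head of a rinsed, blotted larva and seat it ahead of the first abdominal denticle band. Then I will tighten it until it indents without cutting, trim the ends, and leave it on.

The best knot, tension and success rate are not established, so I should practice first. Slipping or a lack of reversals means tightening a little. If peristalsis stops, I need a fresh larva and a looser loop.

Each animal goes into a dish thinly coated with 0.8% agarose, inverted to show the bands. After 30 seconds, I will film for 1–2 minutes at 30 frames per second. Backward waves are often lopsided, so I will keep only straight bouts of at least three waves.

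Band spacing gives me the lengths of A1–A7. The dominant frequency f in A7 gives the period, 1/f. I will calculate each segment's multitaper coherence with A7 at f, check significance, and divide unwrapped phase in degrees by 360f. Regressing these delays on segment number gives the intersegmental delay as the slope's magnitude. I expect cycles of around two seconds and lags near a tenth of a cycle.

Abdominal phasing under the tie resembles that of the isolated nervous system, so it suits a coordination question. Natural speed could differ, and I will label the results constriction-induced backward crawling.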